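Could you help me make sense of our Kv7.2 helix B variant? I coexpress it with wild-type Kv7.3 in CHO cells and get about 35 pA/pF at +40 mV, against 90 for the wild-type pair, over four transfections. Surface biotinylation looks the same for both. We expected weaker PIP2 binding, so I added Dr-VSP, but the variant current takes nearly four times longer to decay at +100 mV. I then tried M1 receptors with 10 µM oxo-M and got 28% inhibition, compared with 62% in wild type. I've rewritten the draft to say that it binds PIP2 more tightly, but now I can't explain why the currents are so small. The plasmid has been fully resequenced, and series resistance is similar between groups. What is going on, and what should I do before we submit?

My best bet is that the variant needs more PIP2 despite resisting depletion, so hold off on claiming tighter binding. Slower PIP2 exchange, though unproven, could blunt both VSP and M1 responses, so they don't independently confirm affinity.

First, record both pairs with and without PIP5K, keeping channel DNA constant, and compare absolute densities at +40 mV. A larger fold increase that brings the variant up to wild type with PIP5K supports lower apparent affinity. Partial rescue is ambiguous. Also measure recovery after a VSP pulse long enough to reach a plateau. Higher affinity predicts earlier recovery, whereas slow exchange delays it.

Next, Kv7.3 may contribute more of your current, since it has high apparent affinity and gives small currents alone. Normal biotinylation doesn't establish working heteromers. Try external TEA at 1, 3, 10 and 30 mM on both pairs and on Kv7.3 plus empty vector. Wild-type heteromers are half blocked at roughly 3 to 10 mM, whereas Kv7.3 is largely resistant. Run Dr-VSP on Kv7.3 alone too, if its current allows. Your 35 pA/pF is high for homomers, so a mixture is plausible. If TEA sensitivity falls, check assembly by co-immunoprecipitation, and blot for calmodulin, which binds helix B. If composition remains ambiguous, repeat VSP in variant and wild-type Kv7.2/7.3 tandems. Persistently slow decay would support an intrinsic change.

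If TEA sensitivity is normal and PIP5K does little, consider higher apparent affinity with a separate gating defect. Compare tail-current activation curves and apply 10 µM retigabine. A larger increase in maximal conductance than in wild type suggests low open probability. Test whether extra calmodulin rescues the current too.

Less likely, VSP and M1 express poorly in the variant cells. Match total DNA and reporter fluorescence.

Before submitting, I would do at least the PIP5K, recovery, TEA, Kv7.3-only and activation measurements across three transfections. Describe the phenotype as "reduced sensitivity to PIP2 depletion", adding "increased PIP2 requirement" if PIP5K rescues it. Report decay and recovery separately as kinetics, since none of these assays measures binding.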